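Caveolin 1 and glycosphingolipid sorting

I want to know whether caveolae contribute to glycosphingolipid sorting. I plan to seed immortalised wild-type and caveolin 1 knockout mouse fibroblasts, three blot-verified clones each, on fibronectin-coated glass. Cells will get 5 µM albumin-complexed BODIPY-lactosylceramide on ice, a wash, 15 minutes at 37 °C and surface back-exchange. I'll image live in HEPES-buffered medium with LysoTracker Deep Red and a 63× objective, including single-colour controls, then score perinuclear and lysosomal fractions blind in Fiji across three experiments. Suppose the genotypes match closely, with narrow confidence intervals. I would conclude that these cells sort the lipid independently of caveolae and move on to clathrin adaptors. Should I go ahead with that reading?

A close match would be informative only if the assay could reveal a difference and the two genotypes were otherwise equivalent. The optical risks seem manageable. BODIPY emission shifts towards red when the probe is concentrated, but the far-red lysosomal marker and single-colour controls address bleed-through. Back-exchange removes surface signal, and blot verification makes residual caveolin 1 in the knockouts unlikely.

With the clones well controlled, the open question is whether a difference could appear under this labelling schedule. The cells receive only what binds on ice and have 15 minutes to move it. Caveolae are slow carriers, so faster routes could dominate in both genotypes, and narrow intervals would simply describe those routes precisely.

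Principles alone cannot say whether another schedule would give another answer. Experimental evidence from such fibroblasts, though sparse, suggests that it can: early uptake looks normal without caveolin 1, whereas several hours of excess lipid sends the probe into lysosomes instead of the Golgi-like pool seen in wild type. Chasing a cold pulse for longer does not supply that excess. Not every lab finds the same, so the effect should be verified in these cells.

Hold off on concluding that sorting is independent of caveolae. First leave 5 µM probe on the cells for three hours at 37 °C, chase without it for one hour, and compare overlap with LysoTracker, running the brief pulse alongside as a control.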